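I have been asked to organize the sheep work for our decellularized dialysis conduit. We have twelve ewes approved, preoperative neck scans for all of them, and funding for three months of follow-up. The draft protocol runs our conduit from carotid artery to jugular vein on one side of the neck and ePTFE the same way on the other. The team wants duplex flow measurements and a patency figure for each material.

These patency figures come from sending arterial blood into a vein, whose wall tends to thicken near the anastomosis with either engineered material or ePTFE. Here that vein drains the head. In goats, both jugulars can narrow within about four weeks, causing brain edema and loss of the animal. Our draft would leave no healthy jugular in reserve.

The evidence is thin, labs disagree, and sheep may have different collateral drainage. I will review the anatomy with our veterinarian and check what happens in our first ewes.

My default will be one graft per ewe, with the other jugular untouched, or sham-operated if we need a surgical control. I will randomize material and side, giving six ewes per material, three left and three right. That supports feasibility, and a real patency comparison will need more animals. It is a reasoned precaution, and the grafted vein can still narrow.

If pairing proves unavoidable, we must agree on neurological humane endpoints and follow a small first cohort past week four. Enrollment is n/(1 − p), where n is the number needed at the end and p is the fraction lost. Borrowing a provisional third from goats, finishing with twelve means enrolling eighteen. I will revise p as our results arrive.

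Weekly scans will cover the grafts and both outflow veins. Narrowing on both sides means prompt veterinary review and more frequent checks, even in a lively ewe with good flow, because her brain can suffer before a graft closes. Head swelling, dullness, head pressing, ataxia, blindness and seizures are emergencies.

Before calling any failure thrombosis, I will section the venous anastomosis and outflow vein for neointimal hyperplasia. Any early death also requires a brain examination. Finally, I will recalculate patency over all implanted grafts, since dropping ewes lost to stenosis would flatter the result.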